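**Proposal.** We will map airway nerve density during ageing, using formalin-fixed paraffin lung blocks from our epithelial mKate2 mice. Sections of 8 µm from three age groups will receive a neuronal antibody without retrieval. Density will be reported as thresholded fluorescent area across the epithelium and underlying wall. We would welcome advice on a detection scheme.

**Review.** The measured region includes cells that were labelled for another purpose. Plentiful labels often remain readable after severe processing, since only some molecules need to last. Mass spectrometrists can thus identify delicate ubiquitin attachments in protein that has been boiled and digested.

Here, residual epithelial light could dwarf the thin nerves, overstating their density and obscuring any decline with age.

The applicants should treat the Texas Red channel as taken, because mKate2 can still fluoresce after fixation, embedding and dewaxing, and would be counted with Alexa Fluor 594. I recommend Alexa Fluor 647. They should first compare DAPI-only sections from reporter mice and age-matched non-carriers under identical settings, and show that the reporter yields negligible area in the nerve channel.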